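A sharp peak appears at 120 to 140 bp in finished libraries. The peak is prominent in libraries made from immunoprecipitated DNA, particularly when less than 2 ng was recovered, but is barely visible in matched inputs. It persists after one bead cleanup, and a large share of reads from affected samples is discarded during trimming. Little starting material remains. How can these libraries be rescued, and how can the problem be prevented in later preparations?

The peak is almost certainly adapter dimer, which dominates when too little insert is available for ligation. Rescue the finished libraries, keeping half of each in reserve.

- Bring each to 50 µL and repeat the cleanup with 0.8 to 0.9 volumes of beads. Recheck the trace and repeat once if needed. Pooling similarly affected indexed libraries reduces losses.
- If the peak persists or lies close to the library, excise about 180 to 500 bp from a 6 to 8% native polyacrylamide gel.
- If yield is then too low, add 3 to 5 PCR cycles and clean again. Remove dimers first, because they amplify preferentially.

Aim for under about 1% dimer, as it also clusters efficiently. Check duplication in the existing reads before resequencing, since cleanup cannot restore complexity. If a library is too scarce to purify, deeper sequencing is the fallback.

For later preparations, dilute the adapter to suit the recovered DNA, typically 10- to 25-fold below 5 ng, and add it separately from the ligation mix. Clean up twice before PCR, and pool parallel IPs where possible. If the IP involves denaturation, as in MeDIP, ligate adapters beforehand or use a single-stranded library kit. Test the conditions on input DNA diluted to 1 ng to spare your remaining samples.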